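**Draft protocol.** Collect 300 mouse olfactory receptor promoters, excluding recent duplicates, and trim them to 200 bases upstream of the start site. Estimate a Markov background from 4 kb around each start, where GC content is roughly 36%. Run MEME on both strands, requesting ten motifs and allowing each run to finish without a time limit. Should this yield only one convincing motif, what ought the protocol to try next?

**Comments.** One might suspect that the program had stopped too soon, but with ten motifs requested and no time limit it has room to report more. The thing to notice is that the yardstick is cut from the same unusual material as the sample. Real features that share the material's bias then earn low scores, and repeating the measurement with that yardstick reproduces the blind spot.

In this protocol the shared bias is towards A and T, so the casualties will be short sites such as those bound by homeodomain proteins. Masking the leading motif is a tempting fallback, but it does not bring them back under the local model. A second blank would only make a false absence more persuasive.

The next thing to change is the background, since one drawn from promoters across the genome does recover these sites. I would write in the following:

1. Build a second model from all mouse promoters, about 50% GC, and repeat the search with every other setting unchanged.
2. Pool the candidates from both runs, regarding any unique to the new run as provisional.
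3. Count each candidate in 10,000 dinucleotide-preserving shuffles, taking p as the fraction that reach the real count.
4. Test proximal counts against an equally long adjacent upstream window, using a one-sided binomial test with probability 0.5.
5. Test conservation within sites against other promoter bases by a one-sided rank-sum test.
6. Correct for the number of motifs, favour those passing all three tests, and inspect position plots before rejecting others.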